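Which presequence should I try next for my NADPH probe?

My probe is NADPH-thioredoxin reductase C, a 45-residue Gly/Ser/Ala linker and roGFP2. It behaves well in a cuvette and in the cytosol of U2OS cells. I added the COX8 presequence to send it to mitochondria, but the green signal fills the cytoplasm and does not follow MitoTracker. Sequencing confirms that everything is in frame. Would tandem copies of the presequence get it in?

Keep your presequence and shorten the linker to 30 Gly/Ser/Ala residues first. In this fusion, 45 residues can prevent mitochondrial accumulation even though the protein works elsewhere. At 30, ordinary COX8 targeting suffices and the NADPH response is essentially unchanged. Tandem presequences and new linker compositions are untested remedies here.

Image the short and original versions side by side with MitoTracker, then confirm that the localized one responds to changes in NADPH supply. Do check, because the evidence is qualitative, the mechanism is unknown, and 30 is no universal cutoff.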